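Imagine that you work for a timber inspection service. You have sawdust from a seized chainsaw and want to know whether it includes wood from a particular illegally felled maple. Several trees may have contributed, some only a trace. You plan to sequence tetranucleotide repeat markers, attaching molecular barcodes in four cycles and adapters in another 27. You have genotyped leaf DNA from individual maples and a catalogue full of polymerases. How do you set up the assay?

Start by running the same single-tree DNA through each candidate barcoding enzyme, with one adapter enzyme for all, and measure the stutter. Stutter arises when strands slip during copying, and a product one repeat short can look just like a trace of another tree.

Why can't you use the catalogue? Its fidelity figure concerns wrong bases, and neither that nor processivity reliably predicts slipping. Phusion Hot Start II and Platinum SuperFi II both proofread, and both have a domain that grips DNA. Yet you should plan for roughly double the stutter with SuperFi II. The reason is unknown, and the evidence is too narrow to promise the same gap in maple.

So make Phusion your first candidate. Put 0.1 U into a 10 µL reaction with its buffer, 1 ng DNA, 40–100 nM of each primer, 0.2 mM dNTPs, 2.5 mM MgCl₂ and 0.5 M L-carnitine. Give it four cycles, annealing for six minutes near 59 °C.

When the reads arrive, ask what fraction belongs to your markers, because some enzymes perform badly in such a lean reaction. Next, at each locus, count reads one repeat short, reads one repeat long and other errors. Divide each count by all assigned reads. Do it again after taking the consensus of each barcode family with at least three members. Then look inside the families that voted wrongly. If no member has the true sequence, the mistake probably happened during barcoding.

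You can now see why voting won't rescue a poor choice. It removes around two thirds of the stutter, but an enzyme that was twice as bad stays about twice as bad. And don't bet on 27 cycles outweighing four. A better barcoding enzyme may halve raw stutter, while the same swap in adapter PCR generally buys less.

Optimize that second enzyme afterwards. Finally, set your thresholds, and measure them afresh with every new enzyme or lot.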